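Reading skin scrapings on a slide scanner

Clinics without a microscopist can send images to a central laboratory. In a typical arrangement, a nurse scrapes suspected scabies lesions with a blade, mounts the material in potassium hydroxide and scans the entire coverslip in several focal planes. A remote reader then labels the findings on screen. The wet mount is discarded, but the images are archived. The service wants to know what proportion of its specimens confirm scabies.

Most people would begin by creating three labels, for mites, eggs and fecal pellets, and requiring that every image tile be viewed. Yet complete coverage does not help when the reader takes the evidence for debris. The blade cuts mites apart and hatching leaves broken shells, so a scan may contain nothing whole. Three labels can miss up to about a third of positives, although the loss is smaller where pellets accompany the pieces or readers already count them.

1. Train readers on reference images, and have them search at detail equivalent to 100× magnification.
2. Reserve "mite" for mouthparts and most of the body in one field, and "egg" for a complete shell.
3. Add a "mite fragment" label for pieces with mouthparts, body pieces without them, and detached legs. A body piece may show just one long bristle or a few spines.
4. Add an "eggshell fragment" label for split shells joined in a V, boat-shaped halves, slivers and irregular scraps. These two new labels matter most.
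5. Accept pellets only in piles, with two experienced readers agreeing if nothing else is present.
6. Send snapshots of slivers and scraps for a second reading, because artefacts look similar.
7. Divide slides with any accepted feature by slides examined. Repeat using only the three traditional labels, and report the difference. Then recalculate without the positives that rest solely on slivers or scraps.

For earlier scans, ask readers how they treated pieces, and reread the archive unless these were reliably counted. Where that is impossible, report the proportion with mites, eggs or pellets recorded as a lower bound, stating that fragments were not recorded separately.

The size of the loss rests on thin evidence, so measure it through step 7 and apply no fixed multiplier. A scan lacking all five features still does not exclude scabies.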